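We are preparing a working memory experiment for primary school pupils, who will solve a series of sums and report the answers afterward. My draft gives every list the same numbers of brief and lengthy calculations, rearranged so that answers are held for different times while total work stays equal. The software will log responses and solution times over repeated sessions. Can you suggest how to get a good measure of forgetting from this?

Change the lists before you start. Assign each sum's length independently, letting the number of long sums vary, and counterbalance orders over sessions. Pupils remember multi-step answers less well even with position balanced. Your draft gives those answers the shorter waits, which could cancel the forgetting you want to measure.

Credit recall of the answer the pupil actually produced. Tabulate it by position, own length and later long sums, keeping only delay comparisons that share position and own length. Then fit:

logit(probability correct) = pupil intercept + position + session + b × own sum is long + d × later long sums.

Treat position as categorical. Your forgetting measure is d, while b estimates the separate cost of producing an answer through several steps. Using later solution time instead of the count gives a per-second rate.

If dropping b pushes d toward or above zero, masking is likely. Running totals might cause the cost, but this is untested, so see whether they appear among errors more than equally close numbers. Check positions and sessions before pooling, and interpret d as time plus interference.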